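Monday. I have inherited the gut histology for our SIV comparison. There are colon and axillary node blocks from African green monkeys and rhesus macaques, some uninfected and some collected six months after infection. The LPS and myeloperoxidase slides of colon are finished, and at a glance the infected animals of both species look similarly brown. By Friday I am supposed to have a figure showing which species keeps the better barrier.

First I must plot each species against its own uninfected animals, using 100 × positive area / tissue area. Equal brown need not mean equal damage. Healthy green monkeys already exceed healthy rhesus for both markers and overlap some chronically infected ones, despite intact epithelium and nearly LPS-free peripheral nodes. That pattern rests on few animals, so I'll check it in ours. I also need the percentage of epithelial length broken on claudin-3 staining, plus LPS in the axillary nodes. I'll call a barrier failed where a rise, breaks and spread coincide.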